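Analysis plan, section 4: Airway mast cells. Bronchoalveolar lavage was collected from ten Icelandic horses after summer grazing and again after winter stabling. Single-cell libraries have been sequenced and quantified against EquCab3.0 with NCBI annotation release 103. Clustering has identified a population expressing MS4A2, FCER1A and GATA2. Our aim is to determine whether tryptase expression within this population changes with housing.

Count matrices inherit their row names from the annotation, errors included. In this reference, tryptase appears to carry the symbol RET, so querying TPSAB1 or TPSB2 could falsely suggest no expression. We will therefore inspect the population's most enriched genes for unexpected names, beginning with RET. We will align its encoded protein with human tryptases, requiring high homology, the histidine, aspartate and serine catalytic triad, and a length near 275 residues (true RET has about 1,100). If it qualifies, the seasonal comparison will use those counts, reported as "tryptase (annotated as RET)".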